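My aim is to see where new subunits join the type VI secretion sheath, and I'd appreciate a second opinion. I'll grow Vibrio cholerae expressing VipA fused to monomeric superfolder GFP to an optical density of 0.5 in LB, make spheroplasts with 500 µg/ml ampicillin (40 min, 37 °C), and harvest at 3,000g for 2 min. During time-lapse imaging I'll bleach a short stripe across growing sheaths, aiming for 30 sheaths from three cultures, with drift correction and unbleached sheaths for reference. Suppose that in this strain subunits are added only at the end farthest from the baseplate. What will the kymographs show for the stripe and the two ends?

A kymograph plots position along the sheath against time, and the bleached stripe marks a fixed set of subunits. The baseplate is anchored to the envelope, and subunits in an extended sheath do not appreciably exchange with the cytoplasmic pool. If addition occurs only at the far end, nothing is inserted between baseplate and stripe, so that distance cannot change. The stripe bleaches only part of the cell's VipA, so newly added material will still be fluorescent, though perhaps a little dimmer.

One might wonder whether ampicillin disables a machine anchored in the envelope. It blocks peptidoglycan cross-linking, but spheroplasts retain the two membranes that hold the anchoring complex, and the sheath polymerises in the cytoplasm. A disabled machine would give you fewer growing sheaths to choose from, without moving the stripe in those that do grow. Since you are selecting growing sheaths and have specified distal addition, the treatment does not change the prediction. The enlarged cells actually help, because longer sheaths give you more time to bleach and follow them.

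After drift correction, with time running downwards, the baseplate end will trace a vertical line. The stripe will form a parallel dark band of constant width, with a bright segment of constant length between the two. The far end will trace a diagonal away from the stripe, so the bright region beyond the stripe widens into a wedge, and the slope of its edge gives the assembly rate. Unbleached sheaths will show the same outline without the band. If a sheath later contracts, the stripe will jump towards the baseplate, so measure before that point. Throughout growth, the baseplate end and the stripe stay put, and only the distal end advances.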